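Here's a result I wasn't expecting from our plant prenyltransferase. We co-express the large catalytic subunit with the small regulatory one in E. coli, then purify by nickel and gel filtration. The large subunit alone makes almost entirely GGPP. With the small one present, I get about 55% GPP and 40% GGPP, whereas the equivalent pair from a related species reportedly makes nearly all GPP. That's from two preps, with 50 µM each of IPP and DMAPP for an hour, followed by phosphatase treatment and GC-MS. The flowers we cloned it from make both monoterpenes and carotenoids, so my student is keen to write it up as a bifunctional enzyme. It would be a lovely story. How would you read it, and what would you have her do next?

My bet is that you have a mixture of heteromer making GPP and large subunit homodimer making GGPP. That's especially likely if the His tag is on the large subunit, and gel filtration may not resolve a homodimer from a heterodimer.

The quickest test is to titrate in separately purified small subunit, up to a fivefold or tenfold excess. If GPP climbs towards 100%, the prep was short of it. No change is less conclusive, since the small subunit may fold poorly alone or exchange slowly. Either way, I'd have her repurify with the tag only on the small subunit, then check subunit ratio and products across the peak. Homodimer can survive even an affinity step for each subunit, and a mixture still shows both bands, so she needs a molar ratio, for example by quantitative mass spectrometry. Pure heterodimer gives one large subunit per small, while an equal mixture with homodimer gives three.

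She should also vary IPP:DMAPP from 1:5 to 5:1, stopping below about 10% conversion and running the large subunit alone alongside. An hour may exhaust the IPP or allow released GPP to be extended. Take GPP and GGPP standards through the whole workup, because geraniol is easily lost during evaporation.

If verified 1:1 complex still makes both at early times, the result is believable, and the hop enzyme offers a precedent. To claim both roles in the flower, she'd then want evidence such as subunit expression and the effect of silencing the small one, since free large subunit or another GGPP synthase could supply the carotenoids.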